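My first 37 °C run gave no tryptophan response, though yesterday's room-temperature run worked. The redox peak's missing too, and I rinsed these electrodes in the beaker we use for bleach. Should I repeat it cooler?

I'd repeat it at 37 °C with fresh electrodes and clean glassware, because bleach is the likeliest culprit. Even residual hypochlorite can oxidise the thiol anchors, DNA and redox label. Warming can weaken tryptophan binding, but it shouldn't erase the redox peak straight away.

Work through it in this order:

1. Make fresh buffer and tryptophan solutions if either could have met the bleach, and use a clean cell. Rinse the reference and counter electrodes thoroughly.
2. Scan an electrode that never touched that beaker at room temperature, using yesterday's settings. If it has no peak either, check the leads, the scan window and the reference, especially for a bubble at the frit. A flat or wildly noisy trace suggests a connection fault.
3. Once that gives a peak, scan a suspect electrode in a separate portion of buffer. If its peak is still missing, the layer is gone or damaged, and cooling won't restore it. Repolish, clean and recoat gold discs, or replace disposable chips.
4. Confirm that the good electrode responds to tryptophan, then move it into blank buffer at 37 °C. Cover the cell, allow 10 to 15 minutes to equilibrate, and scan periodically before dosing. Warm the buffer beforehand so that bubbles form before the electrodes go in.

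If the peak survives but the response shrinks, you have a real temperature effect. Extend the titration to higher concentrations and recheck the square-wave frequency, if that's your readout, since both affinity and electron transfer change with temperature. Calibrate at 37 °C if that's where you'll measure. If the peak disappears on warming even with clean electrodes, check for bubbles and reference drift, then compare 25 and 30 °C to find where it remains stable.

Label the bleach beaker and rinse from a dedicated wash bottle from now on.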